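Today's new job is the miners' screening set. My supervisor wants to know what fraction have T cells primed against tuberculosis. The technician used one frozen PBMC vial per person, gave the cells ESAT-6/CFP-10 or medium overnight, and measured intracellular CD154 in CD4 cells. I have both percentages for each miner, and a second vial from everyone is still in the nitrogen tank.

I cannot call anyone sensitised yet. Subtracting medium leaves CD154's considerable noise and non-specific activation, so I could badly overcount. I will repeat the assay on the spare vials, adding IFN-γ, TNF and IL-2, which track IGRA conversion better. Using counts of CD4 cells with any cytokine, I will compare paired wells in the MIMOSA mixture model, demanding both a false discovery rate no higher than 0.01 and at least triple the background. Reports on CD154 conflict, so I will include miners with positive and negative IGRAs to see how it behaves here.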